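# Choosing expression levels for trafficking-enhanced inhibitory opsins in flies

## What goes wrong with strong expression?

In Drosophila larval A08n neurons, 20xUAS expression of the bistable anion channel Aion, carrying Kir2.1 trafficking and ER-export signals, impairs the behavioral response to CsChrimson stimulation of nociceptors before any blue activating light. Blue light still inhibits the response, so an apparently successful experiment can hide an abnormal baseline.

The deficit depends on expression level, but its mechanism and the signals' own contribution are unknown. Dark leak and protein overload are possible explanations. So is unintended opening by stray or assay light, which would call for better light control.

## Which construct should I start with?

For Aion with these signals, use 5xUAS, which suffices for silencing. The pUAST-attB vector at attP2 is a workable choice. Whether the deficit extends to adults, other neurons or light-free assays is not established.

For the potassium channelrhodopsin KCR1, start with the validated 20xUAS lines, since 5xUAS performance is not established. With the same signals, these lines silence under several drivers, sometimes incompletely, with unlit memory intact and no reported deficit in dark walking. The signals improve localization but do not consistently improve potency. With pan-neuronal expression, expect to lose about a quarter of the animals during development even in darkness, roughly twice the loss without the signals. With GtACR1, expect to lose nearly half. Why Aion and KCR1 give different baseline outcomes is unknown.

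## How do I run an Aion experiment?

One workable protocol is to rear larvae in darkness at 25 °C on yeast paste with 5 mM all-trans-retinal, handle them under dim red light, and test about 96 hours after egg laying.

Open Aion with 460 nm light for about 5 seconds at 8 mW/cm². To avoid activating CsChrimson in the same animal, use about 30 seconds at 0.08 mW/cm² instead. Close Aion with 595 nm light at 7 mW/cm².

Measure behavior before opening, after opening and after closing. If you use CsChrimson, leave 30 seconds of darkness between steps so that it recovers.

## Should I keep my line?

Compare unactivated, retinal-fed animals with driver-only and effector-only controls. If they differ, exclude stray light, apply closing light for bistable channels, and retest. If behavior recovers, improve light control; otherwise, try lower expression and recheck. If you cannot check, use 5xUAS Aion or 20xUAS KCR1. If baselines match, confirm inhibition and recovery, and keep the line.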